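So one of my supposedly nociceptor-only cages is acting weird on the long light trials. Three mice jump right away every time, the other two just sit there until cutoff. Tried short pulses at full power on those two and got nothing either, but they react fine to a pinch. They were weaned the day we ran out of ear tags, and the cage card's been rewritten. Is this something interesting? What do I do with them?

Most likely the two nonresponders don't express the opsin, because littermates missing either Cre or the opsin allele got mixed in at weaning. A normal pinch response shows that they can feel and withdraw, and an all-or-none split in an untagged cage points to a mix-up well before new biology.

1. Give all five permanent IDs now, recording who responded. An ear punch provides both a mark and tissue.
2. Genotype all five for Cre and the opsin allele, with known positive, negative and water controls. Use driver-specific primers if you can, since generic Cre primers won't distinguish your lines. If only the two nonresponders lack an allele, you have your answer.
3. While you wait, check the weaning records and other cages weaned that day, since any swap may have gone both ways. Check everyone's sex too.
4. If the opsin has a fluorescent tag, you may get a quick hint by comparing paw skin or ear punches with a known positive under a fluorescence scope. Fine fibers are easy to miss, so trust the PCR over a blank image.

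If both mice carry both alleles, the next suspect is poor expression or failed recombination. Confirm with a fresh sample, then retest once beside a known responder, with power measured at paw level and the mice awake and settled. If they still don't respond, examine DRG and paw skin sections for the tag. Good expression with no response would be worth following up, ideally by recording light responses from their DRG neurons.

For now, stop the long and full-power trials, which risk heating the paw, and don't breed from this cage. Set aside the data from all five, then include or exclude animals by genotype rather than by whether they responded. If the two are negative, keep them as littermate controls if your protocol allows, since they help show that light and heat alone aren't causing the jumps.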